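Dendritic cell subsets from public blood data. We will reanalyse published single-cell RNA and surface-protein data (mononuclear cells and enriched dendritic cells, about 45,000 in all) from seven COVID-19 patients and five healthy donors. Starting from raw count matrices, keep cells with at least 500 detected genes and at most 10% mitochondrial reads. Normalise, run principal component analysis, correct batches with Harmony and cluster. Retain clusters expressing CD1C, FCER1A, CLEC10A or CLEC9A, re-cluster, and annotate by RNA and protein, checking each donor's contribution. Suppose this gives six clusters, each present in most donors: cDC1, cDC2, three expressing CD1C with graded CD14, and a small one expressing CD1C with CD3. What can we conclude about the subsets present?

The filters remove poor cells, but nothing removes two cells captured in one droplet. Such doublets easily exceed 500 genes and have normal mitochondrial fractions. Selecting clusters by dendritic markers then retains them, and Harmony aligns them across donors. Recurrence in most donors is therefore no protection, and neither is protein agreement, since both partners carry their antibodies into the droplet.

This matters most for the small CD1C/CD3 cluster. T cells are abundant in mononuclear preparations, CD3 is not an established feature of blood dendritic cells, and a typical doublet rate of roughly a few percent could supply a small cluster. Ambient RNA or nonspecific staining would more likely give diffuse background.

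Monocyte-cDC2 doublets could likewise mimic CD1C/CD14 cells. Here, however, there is a recognised real population, DC3, with variable CD14, and doublets would have to be implausibly common to explain all three clusters if they are sizeable. The CD14-highest cluster is the most vulnerable. Clustering can also cut one continuum into several pieces.

The data support cDC1, cDC2 and probably a DC3-like continuum, but not six subsets. The CD1C/CD3 cluster is most likely dendritic cell-T cell doublets or conjugates. Run doublet detection per capture before subsetting, look for raised RNA counts and a full T-cell programme (CD3D, TRAC, IL7R) added to a dendritic one, and check the CD14 clusters for similarly additive monocyte profiles. Then re-cluster. Claiming a CD3-positive subset would require imaging or sorting verified single cells.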